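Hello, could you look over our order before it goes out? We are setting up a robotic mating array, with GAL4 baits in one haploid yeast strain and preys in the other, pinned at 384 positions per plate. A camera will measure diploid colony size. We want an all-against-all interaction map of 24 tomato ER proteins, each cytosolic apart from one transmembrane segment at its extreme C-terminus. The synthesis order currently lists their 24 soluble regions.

Change the order to complete coding sequences, including their stop codons. Mating and imaging leave the underlying biology unchanged: these proteins may bind through their tail anchors or need them for positioning, so your present array could miss real partners altogether. Anchored fusions can still switch on GAL4 reporters selectively.

Put every gene behind the DNA-binding domain and, separately, behind the activation domain. These 48 clones form the main array. Derive 48 anchorless clones by PCR, using one additional reverse primer per gene.

Pin each pair as a block containing intact partners, each single deletion and the double deletion, in both directions. Image on histidine selection and on the tougher adenine selection. Include empty vectors and an unrelated ER tail-anchored protein on every plate, and distrust clones that grow with that protein.

Blot the deletions before calling any hit anchor-dependent. Verify hits in plant cells by co-localization and reciprocal co-immunoprecipitation with N-terminal tags, and record blanks as unresolved.

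No general success rate is known, so pilot a few pairs before committing the robot.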